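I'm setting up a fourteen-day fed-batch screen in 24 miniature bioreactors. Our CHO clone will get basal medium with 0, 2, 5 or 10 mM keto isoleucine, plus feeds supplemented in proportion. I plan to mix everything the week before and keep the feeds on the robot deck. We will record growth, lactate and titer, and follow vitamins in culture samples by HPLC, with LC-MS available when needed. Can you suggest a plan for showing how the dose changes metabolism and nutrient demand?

Measure riboflavin in every finished medium and feed before any of it reaches cells. Keto isoleucine can deplete it in fresh medium, perhaps by more than half at your top dose. Your dose series could therefore also be a riboflavin series, and culture samples alone would make the loss look like consumption. That size is a rough guide from sparse evidence, and the rate and biological effect are unknown.

1. Quantify the intact vitamin by standard addition, since its breakdown products may not show. Record pH, osmolality and keto acid concentration too.
2. Hold cell-free portions in the refrigerator, on the deck and under reactor conditions. Assay them over the intended periods and set hold times accordingly.
3. If losses exceed assay variability, try last-minute addition or a separate keto acid feed, with light excluded. You could instead top up riboflavin or run an equally depleted control. These fixes are unproven, so confirm them by assay. If levels match throughout, change nothing.
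4. Calculate the amount consumed as the starting amount plus the amount fed, minus the amounts remaining, sampled and chemically lost. Use each condition's own measured concentrations, then divide by the time integral of viable cell number.
5. Retest any dose effect with riboflavin restored. It supplies cofactors for respiration and the TCA cycle, so a shortage could alter lactate or growth, even if titer improves.
6. Look for other interactions by running the fresh dose series on LC-MS. Flag signals that track dose with R² above 0.8, setting aside those within 0.1 minutes of the additive as possible ionization artifacts.

Thiamine may form adducts at 37 °C while its own level stays essentially unchanged. Free cysteine may read low because it forms thiazolidines, which probably remain available to cells. Both appear less important than riboflavin.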